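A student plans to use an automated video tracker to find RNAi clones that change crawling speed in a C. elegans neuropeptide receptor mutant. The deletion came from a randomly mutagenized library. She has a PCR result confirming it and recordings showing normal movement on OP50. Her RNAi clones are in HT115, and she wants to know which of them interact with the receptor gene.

**1. Why are her recordings an inadequate baseline?**

They were made on a different food. A second mutation can be almost invisible on OP50 and disabling on HT115, even without knockdown. In RB2355, a background mutation in the copper importer *chca-1* has this effect. Losing that gene reduces movement and roughly doubles development time on HT115. A tracker could therefore record sluggish larvae, and she might blame the receptor. One stock cannot tell her how likely this is, so she must test hers.

**2. How should she obtain a trustworthy line?**

She should grow the stock, wild type and an independent allele, ideally a CRISPR deletion, on OP50 and empty-vector HT115. Bleached eggs are essential, since a lawn with just 1% OP50 can mask the defect. She should time three replicates of over 50 animals to mid-L4, allow at least five days, and track animals at matched stages. If a comparable independent null behaves normally while the stock does not, she can switch to it.

To keep the original allele, she should outcross and establish several homozygous lines. Crossing alone is insufficient, because a mutation at recombination fraction r persists through n selected meioses with probability (1 − r)^n, or 74% after six at 5 cM. **She must retest each line on pure HT115 and choose those matching the independent allele**, keeping siblings on OP50.

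**3. What if every line remains slow, and when can screening begin?**

Linkage remains possible. Rescue by 10 µM copper chloride would suggest copper deficiency, although supplementing the screen would merely cover it up. She should map and sequence the cause, verify it by transgenic rescue, and select recombinants by genotyping both loci. However, slowness shared by independent alleles and rescued by the receptor gene belongs in her baseline. Once this is settled, she can fix recording times, compare each clone with the same genotype on empty vector, and confirm hits with the independent allele.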